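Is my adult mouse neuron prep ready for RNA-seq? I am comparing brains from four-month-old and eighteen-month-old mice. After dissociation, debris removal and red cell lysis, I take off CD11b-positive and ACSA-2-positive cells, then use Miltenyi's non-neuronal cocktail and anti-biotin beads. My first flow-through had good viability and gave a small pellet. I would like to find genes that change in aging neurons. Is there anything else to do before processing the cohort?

Check cell-type markers in pilot preps from both ages first. Use RT-qPCR to set Pecam1 and Cldn5 (endothelium) and Olig2 (oligodendrocytes) against Map2, and include Kcnj8, Aif1 and Gfap. Viability tells you nothing about identity. Anything weakly labeled lands in your pellet, and age-dependent carryover would read as neuronal aging. People's results are mixed, with some reaching 90% purity using the cocktail alone.

If you find endothelium, pipette in 10 µL of CD31 MicroBeads when you add the 20 µL of anti-biotin beads, with no preceding wash. Leave them for 12 minutes at 2–8°C, top up to 500 µL, and run the LS column. This has little formal validation, so try half a suspension each way and see whether Ct(Cldn5) − Ct(Map2) goes up. If you find oligodendrocytes, try anti-O4 removal before the cocktail.

Also count that pellet and measure its RNA. Yields run from around twenty thousand cells to hundreds of thousands or beyond. If you cannot reach about 100 ng, use the same low-input kit for both ages.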